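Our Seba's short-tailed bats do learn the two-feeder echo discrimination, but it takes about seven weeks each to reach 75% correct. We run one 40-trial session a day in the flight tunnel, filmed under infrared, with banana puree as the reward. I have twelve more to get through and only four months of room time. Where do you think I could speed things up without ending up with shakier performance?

My best bet is an easy-to-hard progression. Start with a hugely exaggerated echo difference and narrow it whenever a bat reaches 80%, with a 10 to 20 second timeout for errors. Repeat trials after mistakes to break side habits, scoring only first attempts.

Next, try two 30-trial sessions a few hours apart, shrinking rewards to keep daily intake constant, and monitor weights. If your videos show accuracy fading late in sessions, shorten them further.

Room time is tight even so, so teach feeder use in the home cage and run two batches of six, pretraining the second while the first uses the tunnel.

To keep performance solid, require 75% on the final stimuli for three consecutive days, with sides pseudorandomized, no correction trials and both feeders smelling of banana.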